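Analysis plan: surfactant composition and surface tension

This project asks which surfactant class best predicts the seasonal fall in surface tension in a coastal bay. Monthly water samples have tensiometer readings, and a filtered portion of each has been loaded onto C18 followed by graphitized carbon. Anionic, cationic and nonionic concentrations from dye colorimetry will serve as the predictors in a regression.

Assaying one combined eluate is the customary route, but it would distort our predictors, because anionics conceal cationics and cationics raise apparent nonionics. The regression could then credit the wrong class. Because the cartridges partly separate anionics from cationics, we will keep their extracts apart and perform all three assays on each. Each predictor will be the sum of the two blank-corrected amounts (concentration times extract volume), divided by the water volume. Samples with poor cationic spike recovery will be flagged, and their nondetects will not be entered as zeros.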